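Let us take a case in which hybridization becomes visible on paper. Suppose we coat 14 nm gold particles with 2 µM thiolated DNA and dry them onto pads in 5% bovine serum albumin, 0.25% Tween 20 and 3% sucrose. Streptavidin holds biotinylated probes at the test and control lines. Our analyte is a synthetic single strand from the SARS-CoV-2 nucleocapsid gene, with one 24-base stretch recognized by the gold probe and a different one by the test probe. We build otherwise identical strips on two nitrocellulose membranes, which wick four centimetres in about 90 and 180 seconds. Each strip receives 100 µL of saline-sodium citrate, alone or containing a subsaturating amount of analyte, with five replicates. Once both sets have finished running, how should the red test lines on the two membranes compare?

I start with what makes the line red: analyte has to link a gold particle to the immobilized probe during the brief time that particle spends crossing the test line. Both strips receive the same volume, analyte and gold, so about the same material eventually passes the line. On the 180-second membrane, though, it travels at roughly half the speed. That gives the target longer to hybridize to the gold on the way, and the complex about twice as long to be captured. Slower membranes also tend to have finer pores and more surface for streptavidin, which pushes in the same direction.

Could I be seeing red without the intended sandwich? Gold might stick directly to the line, especially in finer pores, but this would have to rival the specific signal to distort the comparison. DNA-coated particles with albumin and Tween should stick very little, and the buffer-only strips would reveal it. Bridging by other coronavirus sequences doesn't apply, since the sample contains just one synthetic strand in buffer.

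I also wonder whether capture could be so efficient that extra time adds nothing. That would require the fast strip to catch nearly every target-bearing particle already. With only seconds to cross a line roughly a millimetre wide, incomplete capture is much likelier, and subsaturating analyte leaves room for the signal to rise. Reading after both sets finish also means the slow strip isn't penalized for gold still in transit.

So I expect a stronger red test line on the 180-second membrane, at the cost of a longer run. The gain needn't be twofold, because capture and visible colour don't scale exactly with residence time. Buffer-only strips should have essentially blank test lines on both membranes, and all strips should show red control lines.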